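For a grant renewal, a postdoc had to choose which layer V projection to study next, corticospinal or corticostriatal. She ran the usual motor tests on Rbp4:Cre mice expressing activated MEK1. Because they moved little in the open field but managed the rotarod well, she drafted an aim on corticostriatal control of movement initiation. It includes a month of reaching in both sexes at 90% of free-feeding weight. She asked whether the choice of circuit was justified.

The choice is premature. Rbp4:Cre also switches MEK1 on in the liver, which becomes enlarged, and liver disease can lower locomotion while largely sparing motor learning. That explanation is untested here, but it fits her observations. She should describe reduced spontaneous activity, check hepatic recombination and liver-to-body weight ratios, and compare another driver covering layer V. Before committing to a circuit, she needs to reproduce the effect with a brain-restricted approach, such as local viral delivery of Cre-dependent active MEK1.

The feeding plan needs changing more urgently, because these mutants can become sick and die under mild chronic restriction. After pellet familiarization, habituation and shaping, both genotypes should lose access to chow for just 2-4 hours ahead of a single 5-minute daily session, and eat freely the rest of the time. She should pilot this from two hours upward, as its suitability for females and month-long training is unknown. The proposal should specify daily body condition checks, with fasting suspended and a veterinarian consulted at any sign of illness.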